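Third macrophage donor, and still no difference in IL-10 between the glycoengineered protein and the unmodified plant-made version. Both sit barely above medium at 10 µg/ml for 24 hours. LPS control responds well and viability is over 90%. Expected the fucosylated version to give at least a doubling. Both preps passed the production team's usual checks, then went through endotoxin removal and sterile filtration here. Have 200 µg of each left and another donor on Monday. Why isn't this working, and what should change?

My best bet is a missing co-stimulus, since fucosylated glycans often amplify TLR-driven IL-10 while inducing little alone. In order, I'd address:

- Co-stimulation. On Monday, test both proteins at 3, 10 and 30 µg/ml with and without 1 ng/ml LPS, against LPS alone. Triplicate 100 µl wells use about 26 µg of each. Read IL-10 and TNF at 24 hours.
- Cleanup losses. Endotoxin resins and filters can swallow protein. Unless you measured afterward, run a BCA and gel before Monday, plus a glycan blot against pre-cleanup material.
- Missing receptors. Stain for DC-SIGN and mannose receptor. If low, give 20 ng/ml IL-4 for 48 hours beforehand.

If dose, glycan and receptors check out but co-stimulation shows no difference, try monocyte-derived dendritic cells before more macrophage donors.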